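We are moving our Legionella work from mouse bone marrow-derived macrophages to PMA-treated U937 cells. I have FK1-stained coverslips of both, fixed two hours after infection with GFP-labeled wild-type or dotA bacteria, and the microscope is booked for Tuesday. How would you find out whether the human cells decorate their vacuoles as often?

Use the intact cells you have, first confirming that wild type stands apart from dotA in each host. If so, count them. Both hosts typically give somewhere around 55–80% positive wild-type vacuoles.

Look at the cytosol too, because FK1 staining there can bury rings and mimic weak recruitment. Some labs encounter this in U937 and others don't, while in fly Kc167 it awaits confirmation, so judge from your slides. Only if that brightness hides your positive control do you need fresh infections. Then gently homogenize both hosts and stain vacuoles from the postnuclear supernatants.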